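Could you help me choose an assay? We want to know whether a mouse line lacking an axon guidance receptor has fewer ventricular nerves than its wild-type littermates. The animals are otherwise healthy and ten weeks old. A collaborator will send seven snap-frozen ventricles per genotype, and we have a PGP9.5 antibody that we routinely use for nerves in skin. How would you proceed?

You are carrying an identifier into a tissue with a different cast of cells. Its selectivity in the old setting says little about populations that weren't there, and anything new that it detects will be added to your target. Marine ecologists encounter this when primers meant for one diatom genus also amplify another in Arctic water, making the intended genus look richer in species than it is.

In your samples the newcomers are cardiomyocytes. Nerves stain more brightly, but muscle has so much more mass that a pooled measurement could make a poorly innervated mutant look nearly normal.

PGP9.5 is UCHL1, an enzyme that heart muscle also makes. The myocyte share in healthy mice is around 70–85%, although that figure rests on little evidence. A homogenate blot therefore won't answer your question, so don't grind the ventricles. Cryosection and post-fix a trial piece to check that fibers are preserved. Then stain matched regions for PGP9.5, cardiac troponin T and tyrosine hydroxylase, setting thresholds against myocytes in each genotype. Score only fiber-shaped profiles outside muscle cells, because whole-field intensity repeats the blot's mistake. Compare fiber area per myocardial area between hearts, record myocyte size, and see whether the tyrosine hydroxylase fibers support the result.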